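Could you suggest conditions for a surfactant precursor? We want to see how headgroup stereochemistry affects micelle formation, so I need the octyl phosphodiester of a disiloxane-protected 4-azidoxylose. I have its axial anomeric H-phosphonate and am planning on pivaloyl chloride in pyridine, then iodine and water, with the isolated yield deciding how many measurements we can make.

Your sugar's close relative, the axial, disiloxane-protected 4-azidoarabinose, can form a major by-product with pyridine bonded to its anomeric carbon. Yours may or may not, but begin with the less nucleophilic 2,6-lutidine. Per 0.1 mmol, use 2.4 mL of dry lutidine, 0.4 mmol of octanol and 0.45 mmol of pivaloyl chloride. Follow the coupling by ³¹P NMR for roughly a day at room temperature. Oxidise for an hour at 0 °C with 0.15 mmol of iodine in 50:1 lutidine/water. The arabinose typically returns 30–40%, so commit enough sugar to cover a modest yield.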